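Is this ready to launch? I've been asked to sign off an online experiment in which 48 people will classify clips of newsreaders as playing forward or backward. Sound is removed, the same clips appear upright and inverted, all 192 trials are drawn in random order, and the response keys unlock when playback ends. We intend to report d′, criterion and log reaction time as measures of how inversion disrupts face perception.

The matched clips and equal viewing time are fine. What makes me pause is that an unmistakable departure from normality varies at random within a task about spotting another one. Observers in that position may drift toward answering "does this look normal?" whatever the instructions say. Each unannounced change may also cost them some attention.

For us, that would mean orientation getting into the direction judgment. The explanation is only probable, but the pattern to expect with interleaved faces is a criterion roughly 0.3 standard deviations more favourable to "forward" when upright, and responses several percent slower when inverted. We'd write both up as face perception, though neither need appear under another trial order.

So it isn't ready, because the interleaving could supply two of our three results. I'll ask for two blocks of 96 trials, one upright and one inverted, with a break between them and 24 people in each order. Each block should contain 48 forward and 48 backward trials, still randomized. The upright d′ advantage should survive this change.

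I'll add a block-order check to the analysis plan. I'll also test each criterion against zero as well as against the other, since a general liking for "forward" can outlast blocking.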